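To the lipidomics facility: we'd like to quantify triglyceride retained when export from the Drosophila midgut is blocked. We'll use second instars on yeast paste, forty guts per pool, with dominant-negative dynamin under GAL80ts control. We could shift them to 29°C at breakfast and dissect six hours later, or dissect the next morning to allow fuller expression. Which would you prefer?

Your second option assumes that an effect keeps growing for as long as its trigger is applied. But other processes change too, and given time they can cancel a difference or invert it. Immunologists meet this in blood cultures kept in low oxygen. Natural killer cells make less interferon than controls on day three but more on day seven, probably because the controls divide and lose output.

In your guts, we would measure the balance of lipid gained and lipid exported or consumed. If supply falters after export does, tomorrow's sample could show normal or even low triglyceride, and you might conclude that export was unharmed.

Please take the six-hour option. Retention after dynamin blockade is temporary, with droplets accumulating over 3–6 hours and strongly reduced by 24. Failing uptake is a possible explanation, though untested. Keep larvae at 18°C until nearly the harvest stage, transfer them to prewarmed food, and stagger pools so that each gets the same six hours. Shift driver-only controls likewise, and confirm loading in siblings with Nile red. The timing rests on images, which give no fold change, so include spare guts for scaling our internal standard.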